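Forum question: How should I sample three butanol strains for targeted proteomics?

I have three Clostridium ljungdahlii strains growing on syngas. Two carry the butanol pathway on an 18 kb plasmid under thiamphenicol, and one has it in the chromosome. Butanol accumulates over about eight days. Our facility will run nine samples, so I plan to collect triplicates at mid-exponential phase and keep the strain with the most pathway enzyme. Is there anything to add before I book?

Best answer: That ranking could favor a strain whose enzymes fade while butanol is still being made. Strains that look alike during growth can differ about twofold by stationary phase, and plasmid expression can fall despite selection. Those late changes may be what separates your producers, so spend your nine samples on early stationary phase.

1. Follow density, pH and products in a pilot, using your intended vessels, to locate each strain's plateau.
2. Match the pH regime and, where resistance allows, antibiotic exposure. Keep gas available so that starvation does not set the timing.
3. Take 15–50 mL from triplicate cultures as each strain levels off, before density falls. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C.
4. Quantify enzymes against peptide standards in ng per µg of soluble protein, then sum by operon and pathway.

The evidence for this timing is thin and correlative, so check final titers and let them settle any disagreement. One harvest cannot distinguish fading from consistently weak expression. If a plasmid strain reads low, test for plasmid loss or deletions.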